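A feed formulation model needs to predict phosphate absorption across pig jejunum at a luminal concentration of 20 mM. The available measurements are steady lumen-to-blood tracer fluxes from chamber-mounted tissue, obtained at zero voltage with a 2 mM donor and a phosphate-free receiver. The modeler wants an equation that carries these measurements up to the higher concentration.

Each measured flux arises from a carrier and a passive pathway working in parallel, so at donor concentration C,

Jab = Vmax·C/(Km + C) + P·C.

Well above Km, this becomes Jab ≈ Vmax + P·C. Saturation has made the first term constant, but nothing requires it to be small. Multiplying the 2 mM flux by ten would count Vmax ten times and overpredict absorption by 9·Vmax.

Two unknowns require a second measurement. In matched tissue at zero voltage, put 2 mM labeled phosphate on the blood side and none in the lumen. Diffusion is unchanged, while the absorptive carrier contributes little, giving Jba ≈ P·C.

It follows that P ≈ Jba/C and Vmax ≈ Jab − Jba. The prediction is therefore

J(20 mM) ≈ (Jab − Jba) + 10·Jba.

This reduces to simple tenfold scaling only when the two directions match. It assumes saturation at 2 mM and negligible secretion and edge damage. Support comes from limited mouse work, so check the prediction in pig tissue at 20 mM, and remember that it describes chamber conditions.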